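Can a treatment change a reading without changing what it stands for?

Some signalling sensors glow in two colours, whose ratio is the readout. Blue light used to stimulate the cells can dim one colour, possibly by exciting the sensor's substrate, and so imitate a response.

In nematodes, a sulfide donor sharing a plate with a superoxide dye can quench it, through unknown chemistry. The worms look dark, as though their superoxide had vanished. Both treatments act on the means of detection.

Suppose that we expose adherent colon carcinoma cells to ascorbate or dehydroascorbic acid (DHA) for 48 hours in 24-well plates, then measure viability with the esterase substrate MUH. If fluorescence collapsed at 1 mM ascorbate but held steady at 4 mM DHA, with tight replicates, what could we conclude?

Here too, detection is exposed to the treatment and could shift independently.

| Treatment | Detection step | Quantity sought |
|---|---|---|
| Blue light | Sensor emission | Signalling |
| Donor | Dye fluorescence | Superoxide |
| DHA | Ester cleavage | Cell number |

Faster cleavage per cell could conceal missing cells, making DHA seem harmless. That explanation is untested, but in glioblastoma MUH can stay flat with DHA while the protein stain sulforhodamine B (SRB) drops by up to half, despite agreeing for ascorbate.

For colon cells, conclude only that MUH detected no change with DHA. A cell-free test, useful for the worm dye, would miss altered cellular activity. Instead, follow MUH with fixation and SRB in the same wells, count parallel wells, and rely on those two measures if both decline.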